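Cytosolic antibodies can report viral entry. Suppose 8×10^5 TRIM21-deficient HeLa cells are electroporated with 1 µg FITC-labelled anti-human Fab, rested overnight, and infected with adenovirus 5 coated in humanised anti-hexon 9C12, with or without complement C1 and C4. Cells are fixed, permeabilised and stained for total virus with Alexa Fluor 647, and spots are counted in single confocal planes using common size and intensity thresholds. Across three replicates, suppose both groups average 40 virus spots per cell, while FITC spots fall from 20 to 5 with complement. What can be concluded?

Suppose we concluded that complement blocks entry and were wrong. Working backwards, the software might have counted antibody clumps as virions. But both groups receive the same electroporated probe and thresholds, so clumps should contribute equally. That background can be at most about five spots per cell, and subtracting it would make the proportional fall larger. Clumps would have to be several times rarer with complement, and we have no reason to expect that.

One step earlier, deposited complement might hide 9C12 from the probe, which equal virus counts wouldn't reveal. It would have to push three quarters of the positive particles below threshold. Each virion carries many antibodies, C1q binds their Fc regions, and C4b scatters over nearby surfaces, so some dimming is plausible but such extensive Fab masking is less likely. Staining coated particles on glass, with and without complement, would check it.

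We can reasonably conclude that C1 and C4 reduce the access of antibody-coated virus to the cytosol, independently of TRIM21, without reducing cell-associated virus. FITC spots fall from about 50% to 12.5% of the virus count, roughly fourfold. That fits impaired endosomal escape, although these counts don't identify the step that is blocked.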